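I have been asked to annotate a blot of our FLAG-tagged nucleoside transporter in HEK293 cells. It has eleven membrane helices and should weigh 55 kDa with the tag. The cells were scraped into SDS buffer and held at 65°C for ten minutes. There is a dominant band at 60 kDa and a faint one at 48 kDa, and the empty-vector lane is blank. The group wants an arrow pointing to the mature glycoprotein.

Before drawing that arrow, I have to account for the lysis. Hot SDS can convert most of a protein this hydrophobic into a tidy aggregate band roughly 25% above the monomer, and 65°C is enough. Its helices also bind SDS atypically, so 48 kDa could be the intact chain, sugars included. The blank control cannot help, since it would lack aggregates too.

I need one harvest split in two. Half gets the original treatment. I will freeze-thaw the rest with protease inhibitors, collect membranes at 100,000 g for 30 minutes at 4°C, and extract them overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. After another spin, the supernatant will sit in reducing SDS sample buffer overnight at room temperature. Both halves go on one gel.

If gentle handling moves the signal from 60 to 48 kDa, the lower band becomes my candidate monomer, and I can then test its glycans. An unchanged upper band could be a real modified form. For now, my legend will say "putative" and give the lysis conditions.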